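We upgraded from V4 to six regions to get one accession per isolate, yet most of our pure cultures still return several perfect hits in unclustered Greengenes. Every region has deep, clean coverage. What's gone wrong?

Most likely nothing has gone wrong. Unclustered Greengenes contains many accessions from the same or closely related organisms, and these are often identical across all six regions, differing only in the unsequenced gaps or not at all. More regions greatly shrink the set of ties, but even with error-free amplicons spanning most of the gene, expect more than half of the entries to remain tied. No amount of depth can separate identical sequences, so one accession per isolate is usually unattainable.

To confirm this, align the tied references for a few isolates and mark your amplicons. If they match throughout those stretches, the tie is real. If they differ, check whether the pipeline is pooling hits from separate regions or accepting partial matches. You want references that match every region over its full length. Bear in mind that a pure culture can also carry several slightly different 16S copies, each with its own hits.

I'd collapse references that are identical over your regions into groups, keep their accession lists, and report each isolate by group and lowest shared taxon. The groups depend on your primers, read length and database, so build them by in silico PCR, keeping only the bases you sequence, without primers. Counting single-member groups tells you how many accessions your panel can identify uniquely. Judge the upgrade by whether your isolates' groups are smaller than with V4 alone. For names, check against type strains in NCBI's curated 16S collection, since many Greengenes entries lack species labels.

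Where you need more resolution, near-full-length Sanger sequencing helps if the candidates differ in the gaps. Otherwise, use gyrB or rpoB for species, or genome sequencing for strains.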